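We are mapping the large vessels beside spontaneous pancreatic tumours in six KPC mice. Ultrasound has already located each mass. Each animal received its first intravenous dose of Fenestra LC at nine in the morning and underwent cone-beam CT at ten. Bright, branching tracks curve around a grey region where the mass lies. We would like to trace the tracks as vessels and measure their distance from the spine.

Trace the tracks as vessels, using an ordinary threshold and a check of continuity between slices.

This follows from what makes a voxel bright. Its enhancement is approximately E = k(fB + T), where k converts iodine concentration to CT signal, f is the fraction occupied by blood, B is the blood iodine concentration, and T is the iodine held outside vessels per unit voxel volume.

Brightness stops being a guide to blood when T becomes substantial. In KPC tumours, that happens by about a day after Fenestra LC, when patches can equal liver despite poor perfusion. Contrast can also remain from a dose given six days earlier.

These images were taken one hour after a first dose, so there is little accumulated tumour iodine and none left over. Around the pancreas, the expression reduces to E ≈ kfB, and the enhanced tracks are the voxels richest in blood.

Seed the segmentation in a recognisable large vessel, follow its connected branches, and exclude bone, liver and spleen anatomically. Then measure the distances to the spine as planned.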